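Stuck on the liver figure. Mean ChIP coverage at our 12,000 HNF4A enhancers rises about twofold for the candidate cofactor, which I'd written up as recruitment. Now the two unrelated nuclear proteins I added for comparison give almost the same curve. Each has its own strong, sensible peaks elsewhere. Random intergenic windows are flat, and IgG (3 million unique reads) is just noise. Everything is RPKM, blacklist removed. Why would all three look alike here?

The likeliest explanation is a chromatin bias shared by all three IPs. Open chromatin tends to shear and be recovered preferentially, so input alone can rise twofold, and even good antibodies inherit that bump. Random intergenic windows, RPKM and blacklisting don't control for this, and your IgG is too sparse to exclude it. The curve alone doesn't support recruitment.

1. Plot input over the same enhancers, using the same liver chromatin, processing and similar depth. A similar rise could explain the whole curve.

2. Profile ChIP and input at enhancers without HNF4A, matched for liver accessibility and H3K27ac. Sum reads per bin and compare ChIP/input between the two sets, shuffling site labels to assess significance. Equal ratios mean no detectable enrichment beyond general enhancer background.

3. Make identically sorted heatmaps for all three proteins. The mean could hide a subset where the candidate reproducibly exceeds both comparators. Use ChIP/input relative to each sample's matched controls, remembering that IP efficiencies differ.

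If any enrichment remains, check that an input dip isn't responsible. Active regions can also exceed input through nonspecific capture, so confirm that the signal disappears with the same antibody after cofactor knockout or depletion, or use an independent assay. Then test recruitment by ChIP-qPCR after HNF4A loss, including an unrelated protein and an accessibility measurement, since enhancer closure would lower everything. DSG before formaldehyde may improve capture of a tethered protein.

For now, show all three curves, with input if available, and write that the candidate's read accumulation at HNF4A enhancers is comparable to that of unrelated nuclear proteins.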